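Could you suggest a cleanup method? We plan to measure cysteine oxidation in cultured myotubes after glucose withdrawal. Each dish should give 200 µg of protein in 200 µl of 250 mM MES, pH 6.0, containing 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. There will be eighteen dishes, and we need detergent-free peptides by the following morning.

Your choice depends on how protein behaves once it is unfolded and placed in another solvent. Intuitions formed on folded molecules in water travel badly to such conditions, because the forces that kept them dissolved and apart have changed.

Consider SP3, in which ethanol drives protein onto carboxylate magnetic beads. Negative beads, negative SDS-coated protein and a pH below the customary 7 all seem to promise heavy losses. However, ethanol probably weakens detergent binding and aggregates the unfolded chains, with the strong buffer damping repulsion. The gloomy forecast can be severalfold too high, and might persuade you to give up the acidity that protects your thiols.

In practice, SP3 captures roughly 90% or more from this buffer, and your N-ethylmaleimide leaves peptide yield about the same. Use it directly at pH 6.0. Shear the DNA and incubate at 55 °C for 30 minutes, then mix each lysate for five minutes with 40 µl of beads at 50 µg/µl. Add 400 µl of absolute ethanol, shake for five minutes and separate for two. Keep the supernatant to confirm capture on a gel, and wash the beads twice with 80% ethanol before digesting.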